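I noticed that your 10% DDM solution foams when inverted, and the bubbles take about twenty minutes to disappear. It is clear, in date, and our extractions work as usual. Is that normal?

Yes, that's normal. DDM is a surfactant, and a 10% stock is roughly a thousand times above its critical micelle concentration, so it readily makes a stable foam that can take twenty minutes or longer to collapse. With a clear, in-date solution and extractions working as usual, you can keep using it.

You don't need to wait for the bubbles to clear. Just pipette slowly from below the foam, using reverse pipetting if you need an accurate small volume. Swirling instead of inverting will keep foaming down, and if the solution is in a centrifuge tube, a minute or two at about 1,000 × g will clear most of it.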